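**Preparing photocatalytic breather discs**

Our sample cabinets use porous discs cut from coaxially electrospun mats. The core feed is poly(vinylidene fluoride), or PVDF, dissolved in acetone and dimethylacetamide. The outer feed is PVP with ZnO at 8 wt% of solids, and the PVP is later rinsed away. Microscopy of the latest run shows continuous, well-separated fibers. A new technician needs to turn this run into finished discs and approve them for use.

Process this run normally. Oxide in a temporary shell threatens airflow when it surrounds uncured silicone, whose fibers can fuse once unsupported. Such mats need curing and washing before particles are attached. PVDF hardens through solvent loss alone, so that precaution does not apply and ZnO can stay in the outer feed.

1. Dry the mat to constant mass with suitable ventilation, because residual solvent can soften the fibers.
2. Rinse it on its support with three changes of ethanol, which dissolves PVP while leaving PVDF intact.
3. Dry it flat and punch the discs, avoiding creases that would leak around the holder.
4. Determine the zinc content of an offcut, since rinsing carries away particles along with the shell.
5. Measure airflow at the working pressure, because thickness varies across a mat.
6. Compare dye fading under UV with that of an oxide-free disc, after equilibration in darkness. This distinguishes photocatalysis from adsorption and direct bleaching.
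7. Release discs that meet the cabinet specifications, and record the spinning settings so that the run can be repeated.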